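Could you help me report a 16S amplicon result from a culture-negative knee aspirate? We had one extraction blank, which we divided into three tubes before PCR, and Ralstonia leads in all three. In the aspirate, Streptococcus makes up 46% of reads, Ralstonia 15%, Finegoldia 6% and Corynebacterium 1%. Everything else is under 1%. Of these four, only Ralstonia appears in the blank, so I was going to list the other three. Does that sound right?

Corynebacterium should come off your list. Minor reagent contaminants average about one copy per PCR or fewer, so they can land in your aspirate's reaction and miss every blank.

Because Ralstonia consistently leads your blanks, measure everything against its share in the aspirate, 15%. Accept taxa above that, which gives you Streptococcus. Omit those below a fifth of it, 3%, as indistinguishable from background. Finegoldia falls between and is absent from the blanks, so call it "likely present".

For future low-load aspirates lacking a consistent dominant contaminant, replicate the PCR and keep only recurring taxa that controls cannot explain.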